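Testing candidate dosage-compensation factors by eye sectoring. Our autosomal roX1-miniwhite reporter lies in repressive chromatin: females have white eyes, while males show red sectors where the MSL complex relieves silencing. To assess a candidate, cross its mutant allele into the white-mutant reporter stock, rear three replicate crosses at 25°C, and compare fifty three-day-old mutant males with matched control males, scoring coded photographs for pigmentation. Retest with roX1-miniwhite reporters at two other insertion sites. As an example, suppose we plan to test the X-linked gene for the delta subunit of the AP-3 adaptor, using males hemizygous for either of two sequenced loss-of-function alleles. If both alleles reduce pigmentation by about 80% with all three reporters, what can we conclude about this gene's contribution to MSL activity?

Let's follow everything between the MSL complex and the photograph. The complex relieves silencing, miniwhite is transcribed, the White transporter reaches pigment granules, and those granules accumulate pigment. We score only the last step, so what else does each component do?

The marker might itself respond to reduced general transcription, as it could if we halved an elongation factor such as SPT5. AP-3 is a trafficking adaptor, however, so that is not the main concern with this cross.

The mutant allele has a much more direct route to eye colour. The AP-3 delta subunit is encoded by garnet, a classic eye-colour gene needed to deliver membrane proteins to pigment granules. Losing it reduces both red and brown pigments even with a normal white gene, and our hemizygous males have no working copy. With the limited White supplied by miniwhite, an 80% reduction is quite plausible with MSL activity entirely intact. Two alleles agreeing only confirms that garnet is responsible, and all three insertions depend on the same granules. The white females have no pigment to lose, so they cannot expose the problem.

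We can therefore conclude that the gene is needed for pigmentation, but nothing about its contribution to MSL activity. We should put the same alleles with an MSL-independent miniwhite insertion of similar strength, where we expect a comparable loss of colour. To test compensation itself, we need a readout that bypasses pigment, such as reporter RNA, X-linked versus autosomal transcripts, or MSL and H4K16 acetylation staining on the male X.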